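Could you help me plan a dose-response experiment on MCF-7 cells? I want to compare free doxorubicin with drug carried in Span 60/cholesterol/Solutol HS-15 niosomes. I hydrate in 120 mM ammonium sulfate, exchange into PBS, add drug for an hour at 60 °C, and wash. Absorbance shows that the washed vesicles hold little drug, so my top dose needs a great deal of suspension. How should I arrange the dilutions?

Improve loading first, or surfactant toxicity may distort your curve. These niosomes load better unheated, apparently because heat drains their gradient. Exchange fresh vesicles into 0.1 M Tris, pH 9.0, which should roughly double entrapment relative to PBS. Add one volume of 1 mg/mL doxorubicin to nine of vesicles and leave for about an hour at room temperature in darkness. Evidence is limited, so check a heated portion too. Include vesicles with Tris on both sides, since some uptake is independent of the gradient. Then wash, reassay, and calculate your dilutions from the drug retained.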